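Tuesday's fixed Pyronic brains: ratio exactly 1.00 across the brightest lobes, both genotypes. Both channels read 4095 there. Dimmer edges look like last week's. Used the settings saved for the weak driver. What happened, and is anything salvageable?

The detectors saturated. 4095 is the ceiling of a 12-bit image, so both channels were clipped to the same value and divided to give exactly 1.00. The settings saved for the weak driver had too much gain or laser power for these brains. That ratio says nothing about pyruvate or whether the genotypes differ.

The clipped pixels cannot be recovered, but the brains are probably fine. Since they are fixed, reimaging is the best rescue, provided they have been kept cold and dark.

1. Start with the brightest brain across both genotypes and turn on the saturation indicator. Lower the laser power, then the gain if necessary, until the brightest pixels in both channels sit around 3000 or below throughout the stack.
2. Keep the background just above zero, and image both genotypes in one session with those settings.
3. Check for bleaching from Tuesday, because unequal fading of donor and acceptor shifts the ratio. Compare previously scanned regions with equivalent unscanned ones, or with spare brains from the same batch.
4. If you need to compare with last week, reimage a few of those slides too. Changing the channel gains changes the ratio, and storage may as well, so express results relative to each batch's controls.

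If the slides are gone or badly bleached, use Tuesday's raw files for a provisional look. Before background subtraction or projection, mask every pixel at or near 4095 in either channel, since clipping in just one gives a plausible but wrong ratio. Then compare the same anatomical regions in both genotypes and note the fraction excluded. The normal-looking edges are reassuring, but they cannot stand in for the lobes, and masking can bias the comparison if one genotype is brighter. If the lobes are what you care about, you will need a fresh batch.

Save the new settings under this driver's name, and check both histograms on the first brain of each session.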